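A poor yield from a nickel column is easily misread as poor protein production. Yet tagged proteins fused to positively charged peptides can be present and soluble and still flow past the resin, possibly because the tag is buried. Incubation with mild detergent improves recovery. Any method based on binding can overlook what it cannot touch.

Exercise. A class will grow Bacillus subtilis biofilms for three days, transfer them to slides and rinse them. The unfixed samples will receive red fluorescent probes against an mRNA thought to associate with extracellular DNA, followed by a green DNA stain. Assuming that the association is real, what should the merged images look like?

Solution. The association under study could itself block detection, since a site occupied by one partner is unavailable to another. The RNA is our tag, the probe our resin, and the DNA the possible cover. The images may show green strands with little red, wrongly suggesting no association. Such shielding occurs in Pseudomonas aeruginosa, and needs checking in Bacillus.

Because this cover is DNA, use a nuclease in place of detergent, sparingly enough to keep the strands. Before probing, compare 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C; 0.05–0.1 works in P. aeruginosa. Shielded RNA should brighten while equally digested scrambled-probe controls stay dark. Keep the lowest dose showing clear red signal along continuous green strands.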